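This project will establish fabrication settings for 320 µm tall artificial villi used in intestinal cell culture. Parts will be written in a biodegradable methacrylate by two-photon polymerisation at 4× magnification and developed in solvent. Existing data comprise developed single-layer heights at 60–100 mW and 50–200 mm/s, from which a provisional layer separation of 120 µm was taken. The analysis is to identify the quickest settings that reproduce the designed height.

The height of a developed layer shows what survives alone, and does not establish how far apart layers can be and still bond. It can overpredict that distance around fivefold, leaving nominally overlapping stacks undersized, distorted or detached. Because this magnitude derives from one material and lens, we will determine the limit directly.

**Specimens.** Replicate 100 × 100 × 320 µm blocks will span separations of 10–120 µm in 10 µm increments, crossed with powers and speeds that single layers withstand. Hatch distance, substrate preparation and development will follow production conditions.

**Outcomes.** Each developed block will be imaged laterally and classed as intact, deformed or missing. Height divided by 320 µm will be plotted against separation, with missing blocks counted as failures.

**Decision rule.** We will select the widest separation giving reproducibly intact blocks with ratios near one. Height alone will not qualify a setting, since extra power can heighten an unsound stack. Failures will prompt closer layers, as stronger or slower exposure is not expected to compensate. Intact, overly tall blocks will be flagged for overcuring.

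**Confirmation.** Scan speed will then be increased to reduce writing time, and actual villi will be compared before and after development.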